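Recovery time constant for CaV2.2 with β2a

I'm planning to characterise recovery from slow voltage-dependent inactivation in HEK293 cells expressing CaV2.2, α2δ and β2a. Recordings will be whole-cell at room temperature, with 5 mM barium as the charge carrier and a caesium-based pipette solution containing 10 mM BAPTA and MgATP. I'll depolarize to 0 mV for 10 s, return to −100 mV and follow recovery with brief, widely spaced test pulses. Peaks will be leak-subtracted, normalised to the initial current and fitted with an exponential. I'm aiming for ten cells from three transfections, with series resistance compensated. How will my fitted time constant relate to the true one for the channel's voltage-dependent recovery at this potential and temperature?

Your conditions isolate the voltage-dependent process well. Calcium-dependent inactivation would be the obvious contaminant, but barium supports it poorly and 10 mM BAPTA suppresses it further. β2a also reduces fast inactivation, so the 10 s step should mainly populate the slow state you want.

The test pulses could delay recovery by adding inactivation of their own. However, pulses lasting milliseconds cause very little with β2a, and wide spacing at −100 mV prevents it from accumulating.

Rundown could distort the late points because you normalise to the initial current. It would need to be appreciable within a single recovery run to matter much, and with MgATP present it will probably be modest. Let the current stabilise first, follow recovery to its plateau, and leave both the starting level and the plateau free in the fit.

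Your fitted time constant should therefore be close to the true one, within ordinary experimental scatter and without a substantial systematic bias. Report it as recovery at −100 mV and room temperature after 10 s at 0 mV, since slow recovery can depend on conditioning duration, and check the residuals to confirm that one exponential is adequate.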